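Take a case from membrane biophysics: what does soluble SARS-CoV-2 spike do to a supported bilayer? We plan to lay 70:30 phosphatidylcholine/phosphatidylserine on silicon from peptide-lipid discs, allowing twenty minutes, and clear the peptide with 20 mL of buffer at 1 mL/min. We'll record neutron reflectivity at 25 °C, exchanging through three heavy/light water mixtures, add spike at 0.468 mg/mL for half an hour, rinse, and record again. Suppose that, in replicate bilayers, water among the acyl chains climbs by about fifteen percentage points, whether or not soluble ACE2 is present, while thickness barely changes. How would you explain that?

More water among the chains at unchanged thickness suggests to me that patches of lipid have gone while the rest remains a normal bilayer. If blaming spike were wrong despite good replicates, which step would have fooled me?

I would suspect the deposition first, because leftover disc-forming peptide could carry lipid away during later rinses. But 20 mL is many volumes of a typical cell, and the bilayer then undergoes three contrast exchanges before spike arrives. Peptide or flow capable of removing about a seventh of it should already have shown up as poor coverage or contrasts that won't fit one structure. A buffer-only injection would check this, but I expect little loss.

Could inserted protein be masquerading as water? Water's scattering changes strongly across the three mixtures, whereas protein's changes much less, so a joint fit should distinguish a shift of fifteen points.

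My reading is that spike strips lipid from the bilayer, lowering coverage by roughly fifteen percentage points and leaving water-filled defects, with the extracted material lost on rinsing. That is only micrograms of lipid against hundreds of micrograms of protein per millilitre. The effect doesn't require soluble ACE2, although it doesn't by itself demonstrate fusion or receptor-independent entry into cells.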